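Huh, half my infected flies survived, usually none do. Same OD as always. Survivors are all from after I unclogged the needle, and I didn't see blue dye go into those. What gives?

Those survivors almost certainly got little or no inoculum. No dye, starting right after the unclogging, points to a needle that was still partly blocked, had drawn in air, or had a damaged tip that left the drop outside the fly. Your culture is probably fine, since it killed the earlier flies.

Exclude everything injected after the clog, including any that died, because their doses are unknown. Record why, and repeat with fresh flies. If you want confirmation, homogenise and plate a few survivors individually, expecting few or none of your bacteria.

For the next run:

- Pull spare needles and swap when one clogs, since clearing it or breaking back the tip can change the volume delivered.
- After any swap, expel a drop into mineral oil and check its size.
- Look for blue in every fly, and discard misses immediately rather than reinjecting them.
- Filter the dye before adding bacteria, and resuspend the cells thoroughly to reduce clogging.
- Plate three to five flies immediately after injection, at both the start and end of the session, to confirm a steady dose.

It also helps to alternate between groups in small batches, so a failing needle can't masquerade as a resistant genotype.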